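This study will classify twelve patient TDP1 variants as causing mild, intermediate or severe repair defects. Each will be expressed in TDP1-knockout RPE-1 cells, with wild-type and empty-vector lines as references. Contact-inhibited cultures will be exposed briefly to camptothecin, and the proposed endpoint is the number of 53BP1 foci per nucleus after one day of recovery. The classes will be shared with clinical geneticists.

No variant will be classified until it has been assessed by neutral comet as well as by foci under the same treatment. This applies especially to variants that appear mild. In this system, catalytically inactive H263A shows little foci defect by 24 hours, but at twice the drug concentration its comet defect exceeds that of H493R, whose foci persist. H263A cells may signal residual breaks inefficiently. A foci endpoint alone thus risks reporting a severe allele as mild.

**Treatment.** All fourteen lines will share one culture format and one dose, so that a difference in exposure cannot account for a disagreement between assays. The starting condition will be 25 µM camptothecin for one hour, followed by drug-free medium. If foci are too crowded to count, the dose will be changed for both assays together.

**Measurements.** Sister cultures will be taken untreated, at washout and at 24 hours. Comet electrophoresis will use cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, for one hour at 0.5 V/cm. Because γH2AX foci coincide with 53BP1 foci, they will not count as independent confirmation.

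**Comparison.** Foci counts and tail moments will be referred to the same line's untreated values, and recovery will be compared with that of wild type and empty vector. Agreement will be judged separately for every variant, since concordance for one allele does not carry over to another.

**Discordant variants.** These will undergo premature chromosome condensation. Five recovered cells per mitotic HeLa cell will be fused in 50% polyethylene glycol and held at 37 °C with demecolcine for one hour. Fragments will be counted after spreading and Giemsa staining.

**Classification.** Concordant variants will retain the class given by their foci. A variant whose tails remain after its foci have resolved will be reported as repair-defective, with severity assigned from the physical measurements.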